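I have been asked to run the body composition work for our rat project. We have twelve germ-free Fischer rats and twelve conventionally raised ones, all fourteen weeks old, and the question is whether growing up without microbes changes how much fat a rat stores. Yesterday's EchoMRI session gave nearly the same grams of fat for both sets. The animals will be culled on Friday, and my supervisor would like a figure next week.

Those matching readings could be hiding leaner germ-free rats. Germ-free rodents have a huge caecum, and in mice the scanner appears to count its contents erratically as fat, contributing anything from a little to roughly half of the reading. Subtracting the caecum from body weight leaves that reading wrong. Rescanning without it brings a new error, since removal can raise readings in conventional animals.

So Friday's dissection must supply my main result. I will weigh each rat, then take out and weigh its full caecum. A colleague who has seen neither group labels nor caeca will dissect and weigh the interscapular brown, inguinal and visceral fat, following fixed boundaries. I will compare each depot in grams, as an index of adiposity, and fit depot mass = intercept + group effect + slope × (body mass minus full caecal mass).

I am extrapolating from limited mouse evidence, so I will also plot scanned fat against summed depots. If germ-free rats sit higher or scatter more, the caecum is probably interfering here too.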